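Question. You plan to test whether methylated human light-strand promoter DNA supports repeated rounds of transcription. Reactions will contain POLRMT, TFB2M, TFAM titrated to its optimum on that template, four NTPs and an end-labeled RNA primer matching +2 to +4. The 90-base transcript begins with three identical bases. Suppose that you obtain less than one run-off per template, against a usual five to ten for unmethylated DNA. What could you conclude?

Model answer. Inhibition by excess TFAM is the obvious concern, but the titration on this template disposes of it.

Less obviously, the measurement relies on a few bases of primer placed across the end of a repeat. For primers so short, a correct match is weak evidence of productive use, and an assay that sees only primed RNA confuses a failing primer with a failing template.

Here the +2 to +4 primer would depress the count whether or not the DNA was methylated. The size of that loss is not established, so it cannot be corrected for. Neither inhibition by methylation nor a limit of one round follows from the result.

The experiment needs the 5′-phosphorylated trinucleotide matching +1 to +3. Despite consisting of one repeated base, it gives specific extension and full-length RNA. The shifted trimer primes poorly for all its apparent anchoring, and the dinucleotide slips or yields a dead end. This ranking is empirical and unexplained. Titrate the +1 to +3 primer to a plateau, keep it in excess over product, and compare methylated and unmethylated templates side by side within the linear phase, typically 5–15 minutes.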